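A gut bacterium can grow well in mildly acidic broth containing 100 mM phosphate buffer. Yet that buffer turns succinate from a slight stimulant into a strong inhibitor, possibly by raising ionic strength. Anyone using it in every tube would blame succinate alone.

Similarly, the solvent DMSO, used to deliver test compounds, can slow the RNA-cleaving enzyme RNase P, perhaps by unsettling RNA structure. An amount tolerated with one substrate and salt mixture inhibits with another. Both ingredients are abundant helpers whose innocence in one setting fails to carry over.

**Exercise**

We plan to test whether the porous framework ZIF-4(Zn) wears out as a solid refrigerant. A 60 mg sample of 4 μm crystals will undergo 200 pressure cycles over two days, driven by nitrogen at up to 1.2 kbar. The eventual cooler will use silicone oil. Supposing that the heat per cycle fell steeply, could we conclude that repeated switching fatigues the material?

**Solution**

One supporting substance surrounds the sample at high concentration and is never varied. Its small effects can therefore grow large and be assigned to the factor under study. Nitrogen takes the place of phosphate or DMSO, and cycling that of succinate. Since every cycle adds gas exposure, the decline would not establish fatigue, and we might reject a refrigerant that would last in oil.

With broth or enzyme, you would simply prepare another tube. Here the same sample carries its history forward. Hours near 1 kbar of nitrogen, far below published collapse thresholds, raise ZIF-4's ambient-pressure transition by tens of kelvin, probably through retained gas. Over half the mass can stop transforming, much of it becoming a dense polymorph that evacuation is unlikely to restore.

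Regard the cycled powder as a different material. Locate its ambient-pressure transition again with a wide scan, measure the active fraction by diffraction above and below it, and report heat per total and per active mass. To assess fatigue itself, cycle fresh powder in silicone oil, which stays outside the pores.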